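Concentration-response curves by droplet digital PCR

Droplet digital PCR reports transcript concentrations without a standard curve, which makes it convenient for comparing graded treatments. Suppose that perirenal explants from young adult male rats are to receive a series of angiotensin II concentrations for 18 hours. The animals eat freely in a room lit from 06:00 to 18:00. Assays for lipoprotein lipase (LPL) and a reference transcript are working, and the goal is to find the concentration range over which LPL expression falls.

Schedule the dissection for noon, six hours after this room's lights come on. Precise counting cannot reveal a response that the tissue is unable to make. Fat removed in the middle or at the end of the light period lowers its LPL mRNA when given angiotensin II, whereas fat removed at lights-on or halfway through the night shows no detectable fall, even from fed donors. Sensitivity follows phospholipase C β4 (PLCβ4), which carries the inhibitory signal. An 08:00 harvest is untested and near an insensitive time, so it risks a flat curve.

1. Provide chow and water up to euthanasia, including during transport. A 12-hour fast lowers PLCβ4 and can cancel the benefit of good timing.
2. Start the first animal at 12:00, take the others soon afterward, and record each time.
3. Dissect promptly and freeze a piece from each rat. Keep other depots out, particularly inguinal fat, in which the hormone raises LPL.
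4. Distribute each rat's tissue across vehicle and every concentration. Include 1 µM as a reference, although it is far above blood levels.
5. Use one fixed preincubation, since nobody knows how long the donor's state persists in culture.
6. Divide LPL copies by reference copies in each sample. Divide that ratio by the same rat's vehicle ratio, and plot the result against log concentration, treating rats as the replicates.
7. If the curve is flat, examine the harvest times, food access and PLCβ4 protein. Parallel wells given 10-100 nM phorbol myristate acetate, which bypasses PLCβ4, should show lower LPL if the downstream pathway is intact.

The support for this schedule is modest and establishes neither an exact optimum nor control by the circadian clock. Before running the full series, compare log fold changes from 06:00 and noon harvests, and use their scatter to choose the sample size. Females, other species and other feeding schedules need their own checks.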